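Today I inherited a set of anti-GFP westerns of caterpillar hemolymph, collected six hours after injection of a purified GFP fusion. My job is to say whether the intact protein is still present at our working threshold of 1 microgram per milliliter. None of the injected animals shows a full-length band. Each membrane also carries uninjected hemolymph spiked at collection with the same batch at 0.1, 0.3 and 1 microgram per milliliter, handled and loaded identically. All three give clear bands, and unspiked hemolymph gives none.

Before signing off on a negative, I want to know that the blot could have seen the protein. That is often unknown in surveys of tagged candidates, where each fusion folds, gets secreted and is processed differently, and many real circulating proteins never show. For such a survey I would estimate the miss rate from comparably tagged proteins already known to circulate.

Here the spiked lanes settle the matter. They contain the identical molecule in the same fluid, they went through the same handling, and they are visible at a tenth of the concentration I care about. Other tagged proteins could tell me nothing more about detecting this one. Loss of the tag inside the animal would not mislead me either, because a cleaved molecule no longer counts as intact.

I can therefore read these membranes in the usual way. After the routine look at loading and transfer, I will record that intact fusion is below 1 microgram per milliliter at six hours, and attach the images with the standards labeled.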